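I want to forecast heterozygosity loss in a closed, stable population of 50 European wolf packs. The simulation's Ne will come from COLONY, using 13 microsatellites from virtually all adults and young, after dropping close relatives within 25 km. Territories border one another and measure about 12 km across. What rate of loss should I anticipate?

Your model's input comes through a screen that is broader than the families being screened. Screening so widely can make a sample unrepresentative, and any resulting error compounds in a forecast.

Here it reaches relatives in other packs. Although removing siblings should lift Ne, limited evidence in densely sampled wolves points to a drop of about 40% between 10 and 25 km, with no established cause. Heterozygosity declines by 1/(2Ne) per generation, so an Ne of 50 gives 1%, whereas an estimate of 30 would have you predicting 1.7%.

Keep the exclusion to about one territory, 10-15 km, to avoid that underestimate. Before simulating, confirm that Ne lands near the demographic value, roughly your 50 packs. Report the estimates and sample sizes at shorter and longer distances too, but base the forecast on the one that demography supports.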